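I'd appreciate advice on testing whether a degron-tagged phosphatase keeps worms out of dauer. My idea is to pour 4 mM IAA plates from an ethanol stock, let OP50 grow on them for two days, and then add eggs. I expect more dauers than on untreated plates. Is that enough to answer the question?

Dauer counts arise partly from how much food larvae find, and yours will grow on the auxin. At 4 mM, IAA or NAA from ethanol yields poorer lawns than the potassium salt K-NAA from water, so scarcity could mimic phosphatase loss. Make 1 mM K-NAA your starting condition, using 4 mL of 250 mM aqueous stock per liter. Because K-NAA and IAA can give different phenotypes, with neither consistently ahead, don't trust a negative from just one. First score dauers on both, alongside untagged worms and matching solvent plates.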